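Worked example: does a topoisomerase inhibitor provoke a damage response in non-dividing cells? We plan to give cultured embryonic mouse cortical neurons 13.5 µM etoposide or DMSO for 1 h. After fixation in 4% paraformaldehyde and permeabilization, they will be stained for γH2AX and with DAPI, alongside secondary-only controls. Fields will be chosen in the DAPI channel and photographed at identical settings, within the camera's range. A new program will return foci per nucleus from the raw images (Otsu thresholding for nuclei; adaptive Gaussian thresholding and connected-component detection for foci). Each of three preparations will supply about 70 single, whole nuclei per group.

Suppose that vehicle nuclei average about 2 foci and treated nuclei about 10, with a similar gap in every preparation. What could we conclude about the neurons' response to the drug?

My first question is whether an untested program could manufacture this gap. Adaptive thresholding judges each pixel against its neighbourhood, so it can call noise a focus in a dim nucleus, while connected-component detection can fuse touching foci in a bright one. To explain the result, though, it would have to invent about eight extra objects per nucleus, only in treated cells, in all three preparations. With identical settings, no saturation and fields chosen by DAPI, I see little basis for that. The likely errors would inflate vehicle counts and reduce treated counts, narrowing the gap. Even diffuse drug-induced staining broken into false spots would still reflect increased γH2AX. Overlaying detections on a few images, including the secondary-only controls, would show how literally to take the counts.

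I also wonder whose nuclei these are, since DAPI does not distinguish neurons from dividing glia or progenitors. Embryonic cortical cultures are normally mostly postmitotic neurons. If roughly a tenth of the cells were something else, each would need about 80 extra foci to raise the mean by eight with no neuronal response. That is implausible and would be obvious in the images. Nor do neurons need to replicate to respond: they express topoisomerase IIβ, which etoposide traps on DNA, and an hour is ample for the resulting breaks to trigger H2AX phosphorylation.

I would conclude that 13.5 µM etoposide for 1 h provokes a reproducible DNA damage response in these cultured neurons, with about eight additional detected γH2AX foci per nucleus, roughly five times the vehicle count. This is consistent with topoisomerase II-mediated double-strand breaks in non-dividing cells, although the foci are not an exact count of breaks and do not tell me whether the neurons later repair the damage or die.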